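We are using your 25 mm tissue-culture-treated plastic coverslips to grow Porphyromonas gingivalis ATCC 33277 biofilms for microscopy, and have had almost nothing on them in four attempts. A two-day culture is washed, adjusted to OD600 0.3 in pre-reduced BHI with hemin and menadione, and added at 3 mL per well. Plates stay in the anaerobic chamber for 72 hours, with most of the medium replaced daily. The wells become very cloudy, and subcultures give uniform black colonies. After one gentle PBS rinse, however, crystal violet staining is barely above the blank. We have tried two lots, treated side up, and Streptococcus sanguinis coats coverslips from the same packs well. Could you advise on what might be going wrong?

Most likely, you are seeding too heavily. OD600 0.3 suits S. sanguinis, but ATCC 33277 grown alone can form little or no biofilm from a dense inoculum. Your cultures clearly grow, and good S. sanguinis coverage makes faulty coverslips unlikely. We suggest addressing these in order:

1. Seed at OD600 0.01, keeping your medium, daily feeds and 72 hour incubation.
2. The film may need better anchoring. Coat coverslips with clarified, filter-sterilised saliva for two hours at 37°C, leave cultures undisturbed for 48 hours, then exchange only half the medium. Rinse by dipping.
3. Your BHI may favour growth in suspension. Try tryptic soy broth with yeast extract, hemin and menadione, or half-strength BHI with full supplements.
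4. The starter may be too old. Use an overnight subculture, diluted without washing to limit oxygen exposure.
5. Your stock may have become poorly fimbriated. Return to an early frozen vial.

There is no established density cutoff, so for the quickest answer, compare 0.003, 0.01, 0.03 and 0.1 with your current 0.3 and choose by stain retained after rinsing. If none works, use a fresh starter at 0.01 to compare coated and uncoated coverslips in BHI and tryptic soy broth. Inspect by phase contrast before and after rinsing. A layer that disappears indicates weak anchoring, while no attachment anywhere, including in a well without a coverslip, points to the stock.

If coverage remains poor, try poly-L-lysine coating or image without rinsing in a glass-bottomed dish. Where a mixed biofilm is acceptable, a preformed Streptococcus gordonii layer provides a well-established attachment partner.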